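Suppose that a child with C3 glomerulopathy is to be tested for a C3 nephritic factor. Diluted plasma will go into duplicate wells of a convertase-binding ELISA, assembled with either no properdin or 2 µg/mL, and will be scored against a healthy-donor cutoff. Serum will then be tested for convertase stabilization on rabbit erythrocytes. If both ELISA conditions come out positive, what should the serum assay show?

The prediction rests on a yes-or-no measurement at a single dose of something that may interfere. Such a measurement treats slight and severe losses alike, provided that enough signal remains, and it says little about activity at higher doses.

Serum contains more properdin than these wells do. A properdin-independent antibody loses roughly a fifth of its binding at 2 µg/mL and a properdin-inhibited one roughly half, although these estimates rest on few patients. Both can stay above cutoff, yet only the first stabilizes the convertase in whole serum. The serum assay could therefore go either way, and a negative result might be wrongly dismissed as a failed run.

Persistent ELISA positivity does not establish independence. Mix the child's serum equally with normal serum, and run time courses under C5 blockade with and without a properdin inhibitor. Score once control lysis has returned to background, at about 30 and 40 minutes with properdin and 50 and 60 minutes without. Activity in both conditions indicates an independent antibody, whereas activity only with the inhibitor indicates an inhibited one. Support the assignment with an ELISA titration covering zero, 0.5–4 µg/mL properdin and preferably more.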